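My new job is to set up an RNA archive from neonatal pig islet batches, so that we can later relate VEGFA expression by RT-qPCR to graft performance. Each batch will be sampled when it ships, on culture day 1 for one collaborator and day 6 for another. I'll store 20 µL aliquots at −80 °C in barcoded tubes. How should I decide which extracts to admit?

I am choosing a gate for material whose condition may vary enormously. A quick test can agree with a thorough one on every healthy specimen and still be blind to spoiled ones, which are the only reason for having a gate.

The tempting choice is yield plus Qubit RNA IQ. However, some batches will be just a day old, and RNA from these islets on days 0 and 1 averages an electrophoretic integrity number (RIN) of roughly 2 to 3, probably through acinar RNase. On the little evidence available, IQ can rate such RNA acceptable although it amplifies late or not at all. One collaborator's batches could look poor in VEGFA, and we might blame that for how their grafts fare.

IQ therefore can't decide admission, and day 1 extracts count as degraded until shown otherwise. Every extract will get a TapeStation run. I'll admit RIN 7 and above, flag 5 to 7, reject anything under 5, and check that the two sets are similar. Culture day and acinar contamination will go into each record. If day 1 fails throughout, I'll arrange to keep back a portion of every batch and sample them all on one common day, no earlier than day 3.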